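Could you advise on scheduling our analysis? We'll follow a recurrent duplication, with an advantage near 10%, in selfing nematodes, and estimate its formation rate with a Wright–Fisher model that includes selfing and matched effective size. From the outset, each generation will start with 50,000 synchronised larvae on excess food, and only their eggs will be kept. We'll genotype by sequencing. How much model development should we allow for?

People often worry about reporter silencing in such experiments, but you're reading the DNA directly.

What caught my eye was a rate inferred through a prescribed life cycle, since fitted values compensate when the prescription is wrong. A voltage dye, for instance, seems oversensitive when calibrated with exaggerated ion permeabilities. In chemostats, at your selection strength, Wright–Fisher inflates formation rates three- to fivefold.

That requires a mismatch, though. Chemostats have overlapping generations, nutrient-limited growth and a start-up phase. Your worms are replaced wholesale, fully fed and at constant number from the beginning, just as the model supposes. Allow no extra development time, and schedule your usual fit for each population.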